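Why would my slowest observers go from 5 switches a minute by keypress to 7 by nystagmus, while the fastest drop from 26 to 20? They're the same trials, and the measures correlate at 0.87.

Most likely your nystagmus scoring adds false switches at a steady rate and misses a fixed fraction of real ones. False switches dominate in slow observers, while misses cost fast observers more. A correlation of 0.87 can hide that compression, which tends to understate differences between people or groups.

1. Misses probably explain the fast end. Your numbers fit catching about 62% of switches and adding 4 false ones a minute. Smoothing or a minimum-duration rule could contribute, but shorten those windows only if misses cluster around brief percepts.
2. Blinks, leftover saccades or near-zero velocity during mixed percepts probably explain the slow end. Mask about 100 ms around blinks, and require velocity to cross a threshold beyond zero.
3. Regression to the mean contributes if you picked the extremes by keypress. With equal spreads, it would shrink your 21-switch gap to about 18, rather than 13. Plot the difference between the measures against their mean instead.
4. The keypresses may be off, since cautious observers leave brief reversals unreported.

To tell these apart, overlay keypresses on eye velocity for three observers at each end. Look for reported reversals that the script skipped, extra detections beside blinks, and clean reversals with no press. If it's still unclear, run a replay with known physical reversals and tune one set of parameters for everyone. If compression remains, fit scored against true rates across slow and fast replays, correct with (rate − intercept)/slope, and verify on held-out data. Report raw and corrected rates. Meanwhile, check that your conclusions hold with both keypresses and nystagmus.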